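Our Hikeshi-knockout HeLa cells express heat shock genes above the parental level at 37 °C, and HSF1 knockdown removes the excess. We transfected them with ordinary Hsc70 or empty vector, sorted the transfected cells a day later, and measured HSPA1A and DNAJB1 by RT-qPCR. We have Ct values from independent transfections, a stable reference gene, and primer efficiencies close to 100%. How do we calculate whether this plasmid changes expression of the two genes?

The ordinary comparative Ct calculation is right here, as the origin of the signal shows.

First, ask what lies between the transcript and the measurement. Without Hikeshi, added Hsc70 stays mostly in the cytoplasm, away from nuclear HSF1. That can mislead when the readout is firefly luciferase, because the enzyme is itself a cytoplasmic client of the chaperone, and light may rise without extra transcription. You measured endogenous RNA. There is no reporter enzyme to stabilize, so no correction for its lifetime is needed.

Next, describe the amplification. A reaction starting with N copies contains N × 2^c copies after c cycles. It crosses a fixed threshold T at cycle Ct, giving:

N = T × 2^(−Ct).

Then remove differences in input. Loading more cDNA raises target and reference alike, so take their ratio. That ratio is proportional to 2^(−ΔCt), where:

ΔCt = Ct(target) − Ct(reference).

Finally, compare the two conditions. The threshold constants cancel, leaving:

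ΔΔCt = ΔCt(Hsc70) − ΔCt(empty vector).

Fold change = 2^(−ΔΔCt).

To apply this, average the technical replicates and calculate ΔΔCt for each gene within each independent experiment. Find the mean and confidence interval on that scale, then convert them to fold changes. A ΔΔCt of +1 means that the transcript has halved, and −1 means that it has doubled.

Take the result at face value as this plasmid's effect on the two transcripts. Little or no decrease would be unsurprising, since the protein has poor access to the nucleus. Whether Hsc70 can repress HSF1 once it gets there is a separate question, which would need a construct with a nuclear localization signal. Your existing Ct values answer the question you asked.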